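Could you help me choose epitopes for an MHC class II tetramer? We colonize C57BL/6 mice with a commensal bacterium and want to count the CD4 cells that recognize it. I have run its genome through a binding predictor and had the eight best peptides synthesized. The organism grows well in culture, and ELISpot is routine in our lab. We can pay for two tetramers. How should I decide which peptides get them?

Immunize with the peptides themselves, then recall the cells with whole killed bacteria. Peptide priming expands rare T cells, which can then reveal whether their epitope is processed from the organism. Priming with bacteria can leave a useful epitope undetectable, probably because so many others share the response.

1. Assign one group per peptide. Inject 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and keep an adjuvant-only group.
2. On day 12, purify CD4 cells from spleen and draining nodes. Plate 500,000 per well with 300,000 irradiated naive splenocytes.
3. Give separate wells a titrated dose of killed bacteria, peptide at 25 µg/mL, irrelevant peptide, medium or ConA. Develop for IFN-γ after about 46 hours.
4. Subtract medium counts. Keep candidates whose bacterial and peptide responses both exceed those of adjuvant-only mice. Peptide recall alone proves only immunogenicity.

Order tetramers for two that pass, since either may fail. Accept one only if it enriches more CD44-high CD4 cells from colonized than from sham-treated mice, with minimal CD8 staining.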